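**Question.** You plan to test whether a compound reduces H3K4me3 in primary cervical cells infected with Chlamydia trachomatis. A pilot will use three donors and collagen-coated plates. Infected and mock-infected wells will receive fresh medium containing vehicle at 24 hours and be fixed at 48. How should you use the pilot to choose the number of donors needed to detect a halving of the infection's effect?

**Model answer.** The calculation rests entirely on a baseline that has itself been manipulated. If that manipulation acts like the intended treatment, the measurable range contracts unnoticed. Fly researchers face this when an inactive version of a neuronal silencer weakens behaviour on its own, possibly through toxicity, so that normal behaviour is underestimated.

Here the candidate is the fresh medium. A diminished infection effect would leave a smaller difference to detect, and could inflate the donor requirement or make the project seem hopeless.

In infected HeLa cells, a medium change at 24 hours partly suppresses hypermethylation at 48, although vehicle comparisons remain fair. Primary cells may differ, so the pilot should find out. Add untouched wells, and wells given vehicle in about 100 µL of their own medium, both infected and mock-infected. If the latter match the untouched wells, adopt that dosing method and calculate donor numbers from its effect size and variability.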